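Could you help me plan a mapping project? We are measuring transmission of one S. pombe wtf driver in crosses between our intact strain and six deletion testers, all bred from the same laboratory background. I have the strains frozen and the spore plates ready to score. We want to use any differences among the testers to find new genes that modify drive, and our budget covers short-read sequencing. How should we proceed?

Strains bred from one background can still differ at their wtf loci, because gene conversion moves sequence between family members. A paralog that acquires part of your driver can become its antidote, so rule that out before hunting for new genes.

Start with the intact parent and all six testers. Rank paralogs by similarity to the driver's poison protein, giving antidote-only genes priority and keeping near matches. Amplify these and the driver locus from unique flanks, and Sanger-sequence them fully. Short reads could assign a converted tract to the driver itself and hide it. If the list is long, spend the money on long reads.

Align across strains and against the reference and driver, concentrating on last exons and repeat counts. For each suspect, genotype the progeny. Where it and the driver are both heterozygous, spores lacking both should be scarce. Estimate linkage only from driver-bearing spores, since killing distorts the rest.

Then delete the suspect in both parents and remeasure. Map whatever differences remain, as this screen cannot find unrelated modifiers.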